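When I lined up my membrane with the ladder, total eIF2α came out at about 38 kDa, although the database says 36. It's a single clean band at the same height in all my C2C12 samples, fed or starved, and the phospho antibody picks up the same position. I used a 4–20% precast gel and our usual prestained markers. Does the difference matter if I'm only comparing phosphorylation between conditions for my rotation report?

No, the difference doesn't matter. The database value is calculated from the sequence, whereas a gel gives an apparent size, and prestained markers can easily be off by a couple of kDa. eIF2α is routinely seen at about 38 kDa, and a single clean band recognised by both antibodies is just what you want.

Go ahead and quantify from unsaturated exposures, divide phospho by total for each sample, and express the ratios relative to your fed controls. In the report, simply label the band as eIF2α, approximately 38 kDa.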